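When the part being sampled changes, the whole can seem to change. One lung-function reference pools ancestry groups, with Europeans, whose predicted volumes are largest, dominating the oldest ages. Probably for that reason, its curve declines unusually slowly, and ordinary ageing can resemble disease against it. Any comparison with shifting coverage risks such distortion.

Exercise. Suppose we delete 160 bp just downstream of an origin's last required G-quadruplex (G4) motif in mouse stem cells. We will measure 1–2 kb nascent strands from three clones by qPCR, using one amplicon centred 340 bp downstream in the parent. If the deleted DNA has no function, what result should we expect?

Solution. The two measurements cover different positions, and wherever signal is uneven, a change of position passes for a change of amount. Distance corresponds to ancestry mix here. The amplicon moves to 180 bp, so the mutant may falsely appear stronger.

In chicken cells, limited evidence shows that moving less than 200 bp closer can roughly double the signal, despite the long strands. In mouse cells this is a suspicion to check. Design a second pair 160 bp further along, restoring the mutant's distance to 340 bp. Calibrate both pairs on each line's genomic DNA, run both on both lines, and plot enrichment against distance from the G4. Equally strong origins should agree at 340 bp.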